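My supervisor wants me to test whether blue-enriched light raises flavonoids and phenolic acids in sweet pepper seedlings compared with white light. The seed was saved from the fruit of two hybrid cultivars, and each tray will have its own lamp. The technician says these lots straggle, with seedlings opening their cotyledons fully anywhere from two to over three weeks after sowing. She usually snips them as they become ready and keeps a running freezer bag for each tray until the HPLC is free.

The running bag is what I need to change. Seedlings that reach one stage a week apart may differ in phenolics more than my lamps will make them differ, and the light might affect only the fast or the slow ones. I should sample them as separate cohorts and make cohort a factor.

First, I will germinate about 200 seeds per lot and use their timing to define early and late windows. That also tells me how much to sow so that each tray's smaller cohort yields about 0.1 g dry. Cultivars stay in separate trays.

Second, because readiness is continuous, I will pick daily into those windows, taking only seedlings with fully expanded cotyledons. Any that have overgrown will be counted and excluded.

Third, I will count, weigh, freeze and freeze-dry each tray's cohorts separately, noting their dry masses. I will always extract shoots, and record shoot and root lengths in case the cohorts differ in build.

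Fourth, I will fit light, cohort, cultivar and their interactions for every compound and class. Total phenolics could conceal opposing shifts. Tray goes in as a random effect because two samples from one tray are not independent.

Fifth, I will compare lights within each cohort and report cohort shares. If my supervisor wants one number per tray, it is C = (1 − w)E + wL, with E and L the early and late concentrations and w the late share of dry mass. Suppose E were 1 and L were 3. Moving w from 0.25 to 0.50 would lift C from 1.5 to 2.0 with neither cohort changing. I will therefore recalculate C with the white-light w to see how much comes from the mixture.

The evidence is narrow and comes from melon, so pepper may behave differently. If a pilot shows similar composition and responses across cohorts, I can stop splitting. If they differ, I still cannot say whether germination speed, time under the lamps or genotype is responsible.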